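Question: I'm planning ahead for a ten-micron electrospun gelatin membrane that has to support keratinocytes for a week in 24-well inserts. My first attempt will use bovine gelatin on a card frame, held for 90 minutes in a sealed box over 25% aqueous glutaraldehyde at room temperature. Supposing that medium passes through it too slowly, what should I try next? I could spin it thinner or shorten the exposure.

Best answer: Both options leave a soluble material facing water before it is fully stabilised. That tends to round off fine features and weld neighbours together, and cutting back the treatment costs you the stability it was meant to provide.

Your box will be full of water vapor as well as aldehyde, so slow flow could mean fused fibers. Thinning might only give you a more fragile film, and a 60-minute exposure won't last the week. You could end up abandoning a perfectly good spinning recipe.

Keep the exposure and add a disposable underlayer. Electrospin polyvinylpyrrolidone (PVP) to about 175 µm, spin your gelatin onto it, and crosslink them as one piece in the hood. Surprisingly, the PVP turns to film without filling the gelatin's pores. It appears to mop up moisture while the fibers above hold their size. Let it support the membrane as you clamp it dry, then dissolve it by immersion, quench in 2 M glycine for four hours, and wash. Compare it with a bare mat by electron microscopy. If the gelatin still fuses, a drier or thicker backing is reasonable, though untested.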